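In hydrogen/deuterium exchange mass spectrometry of an active protease, preparing the fully deuterated control can remove peptides that you need. Human prolyl oligopeptidase loses specific peptides containing proline and alanine, the residues after which it cuts, when held in 6 M guanidine near neutral pH. This has only been reported in passing, and the size of the loss is unknown. The usual single control in denaturant would leave those peptides with no value for back-exchange correction.

One possible explanation is that the enzyme cleaves itself in the denaturant, although it normally prefers short substrates. That fits the residues involved, but aggregation or altered pepsin digestion has not been excluded.

Adding an active-site inhibitor to the control is a workable way to handle the loss, though how much it recovers isn't established. However, when prolyl oligopeptidase is labeled with a covalent inhibitor bound, the peptide carrying its catalytic serine goes undetected, possibly because the inhibitor stays attached. The same may happen in the denatured control, so don't rely on an inhibited tube alone.

1. Set up one tube with inhibitor and a solvent-matched tube without it. The reversible covalent inhibitor KYP-2047 is a workable choice for prolyl oligopeptidase. Try first adding it before the denaturant. The dose needed in guanidine isn't established, so judge it by peptide recovery.
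2. Incubate both in deuterated buffer with reductant, matching your samples' deuterium fraction. Workable conditions are 6 M deuterated guanidine in pD 7.4 buffer for 3 hours at 25 °C.
3. Quench and analyze both like your samples, for example at pD 2.5 with final concentrations of 2 M guanidine and 20 mM DTT.
4. Compare peptide recovery in each tube with the undeuterated reference, noting whether missing peptides contain your enzyme's target residues.

Whether the loss occurs with other proteases, or with denaturation by urea, acid or heat, isn't established. Make this comparison for any active protease.

If the uninhibited control loses nothing, use it. If the inhibitor restores missing peptides, take their fully deuterated masses from the inhibited tube, and take the catalytic peptide's from the uninhibited tube if it survives there. If peptides are missing from both, examine inhibition and sample preparation, and report their uptake uncorrected, which still allows comparisons between states.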